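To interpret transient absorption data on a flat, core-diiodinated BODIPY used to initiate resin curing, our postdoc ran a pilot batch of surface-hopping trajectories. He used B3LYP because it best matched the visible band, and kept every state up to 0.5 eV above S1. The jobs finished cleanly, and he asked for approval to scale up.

Both the cutoff and the functional need revisiting. His window holds ππ* states that hardly couple, while iodine lone-pair states around 2 eV above S1 can couple to them by hundreds of cm⁻¹. Widening the window alone is insufficient, since B3LYP lowers these charge-transfer states by upwards of 1 eV. He should compute enough ADC(2) singlets and triplets to reach them and the C–I σ* excitations, then select a functional that reproduces their positions, trying M06-2X and Tamm–Dancoff BHLYP first. The pilot should be rerun with those states included, even if the visible band fits worse.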